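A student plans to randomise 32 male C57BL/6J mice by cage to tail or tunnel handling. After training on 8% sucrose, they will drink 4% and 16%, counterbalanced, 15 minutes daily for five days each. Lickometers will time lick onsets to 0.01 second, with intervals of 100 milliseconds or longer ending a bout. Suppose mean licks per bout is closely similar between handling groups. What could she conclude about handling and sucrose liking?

Licks per bout was developed as a palatability measure in rats, and it relies on the pause criterion being comfortably longer than one lick cycle. Usual cutoffs are 250 to 1,000 milliseconds. Mice lick faster than rats, but C57BL/6J mice still take roughly 110 to 130 milliseconds from one onset to the next. Her lickometers time onsets, so most intervals within uninterrupted licking will meet her 100 millisecond criterion and end the bout.

A sensible cutoff, such as 250 milliseconds, might misclassify a few brief pauses, but would sit clear of the main rhythm and be unlikely to erase a substantial effect. Hers falls below that rhythm. Nearly every lick will become its own bout, giving means close to one in both groups and at both concentrations, however much the mice like the sucrose.

She could therefore conclude nothing about handling and liking from that similarity. She should keep the raw timestamps, plot the interlick intervals, and define bouts with a cutoff beyond the main peak, say 500 milliseconds, checking 250 and 1,000 as well. If 16% then gives larger bouts than 4%, and the handling difference remains near zero with a narrow confidence interval, she would have evidence against a sizeable effect on liking.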